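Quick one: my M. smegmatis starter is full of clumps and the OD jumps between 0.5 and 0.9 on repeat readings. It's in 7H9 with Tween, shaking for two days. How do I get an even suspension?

For today, vortex the culture with a few sterile 3 mm glass beads for 30 to 60 seconds, let it stand for 10 minutes and take the upper suspension without disturbing the sediment. If it's still grainy, spin at about 100 × g for two minutes and keep the supernatant. Measure the OD after this, since removing clumps removes biomass. Dilute in medium with Tween to read between 0.1 and 0.5, and repeat readings should agree within about 5%.

The starter has probably just overgrown. M. smegmatis doubles in about three hours, so by two days it is usually stationary and clumpy, and it also breaks down Tween as it grows. For anything sensitive to growth phase, dilute the declumped suspension into fresh medium and harvest at OD 0.4 to 0.8. Starting at about OD 0.01 should get you there in 16 to 20 hours at 37°C. Set up a second flask at a third of that density so that one is ready when you need it.

Use 7H9 with 0.2% glycerol, your usual supplement and 0.05% Tween 80, adding the Tween from a reasonably fresh, filter-sterilised stock after autoclaving. Fill flasks to no more than a fifth of their volume and shake at 180 to 200 rpm. When subculturing, avoid the ring of cells on the glass, which seeds new clumps. If young cultures still clump, replace the Tween stock and try 0.1%, or switch to 0.05% tyloxapol, which the cells don't hydrolyse. Failing that, restreak from the freezer.

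If you need true single cells for microscopy or infections, pass the suspension through a 5 µm filter, starting with extra culture because you'll lose a good share.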